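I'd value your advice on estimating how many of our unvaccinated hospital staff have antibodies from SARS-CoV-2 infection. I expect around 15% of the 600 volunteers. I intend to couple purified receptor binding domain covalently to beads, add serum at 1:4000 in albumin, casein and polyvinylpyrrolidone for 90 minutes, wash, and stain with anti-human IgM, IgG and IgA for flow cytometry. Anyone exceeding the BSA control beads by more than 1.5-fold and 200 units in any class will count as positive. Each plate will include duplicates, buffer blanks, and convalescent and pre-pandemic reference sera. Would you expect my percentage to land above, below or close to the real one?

Let's put 90 true positives and 510 negatives on the board, then imagine getting the wrong total with every control passing.

We could have missed weak responders, since a strong convalescent reference says little about sensitivity near the cutoff. At 1:4000, roughly 1–10 µg/mL of specific IgG becomes 0.25–2.5 ng/mL, which is within reach of a good fluorescent bead assay. Some mild or distant infections will fall below it. Missing a tenth costs us 1.5 percentage points, and we would need to miss a third to fall to 10%. That is unlikely unless most responses have waned substantially.

We could also have counted sticky sera that our few pre-pandemic references don't represent, with three antibody classes giving three chances of a false positive. But the high dilution, casein and polyvinylpyrrolidone suppress nonspecific binding, soluble albumin absorbs anti-BSA antibodies, and each person must exceed their own control beads on two criteria. The receptor binding domain also cross-reacts little with seasonal coronavirus antibodies. A rough combined false-positive rate of 1–2% adds one or two points, whereas reaching 20% would take about 6%.

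So we should expect to land close to the real antibody prevalence among these volunteers, probably within a few points. The two likely errors are modest and oppose each other, and sampling uncertainty is itself about three points either way. A broader pre-pandemic panel and some mild-infection sera would let us refine the estimate. The proportion ever infected may be higher, because antibodies wane.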